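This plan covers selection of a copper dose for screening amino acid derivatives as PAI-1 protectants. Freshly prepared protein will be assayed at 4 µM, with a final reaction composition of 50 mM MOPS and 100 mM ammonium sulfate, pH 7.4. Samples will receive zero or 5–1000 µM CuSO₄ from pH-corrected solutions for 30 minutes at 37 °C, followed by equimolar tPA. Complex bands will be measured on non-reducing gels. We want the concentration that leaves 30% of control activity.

We will run the titration as written and use ordinary interpolation. Copper sensitivity is masked when PAI-1 is challenged in a strongly stabilising buffer, such as one containing 250 mM ammonium sulfate, where the midpoint can lie beyond the tested range. Our reactions contain 100 mM, which already permits the response, so no further dilution or buffer exchange is needed.

For each lane, we will subtract background and divide the complex intensity by that of the copper-free sample incubated alongside it. This accounts for spontaneous loss, which should be about a quarter over the half hour. We will plot the resulting fractions against log copper concentration and interpolate between the points that bracket 0.30.

The midpoint should fall somewhere near 150 µM, with our target above it. That figure is only a starting estimate, and our own curve will determine the dose. We will confirm the selected concentration in a fresh run, then hold protein concentration, buffer composition, temperature and exposure time constant throughout the screen.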